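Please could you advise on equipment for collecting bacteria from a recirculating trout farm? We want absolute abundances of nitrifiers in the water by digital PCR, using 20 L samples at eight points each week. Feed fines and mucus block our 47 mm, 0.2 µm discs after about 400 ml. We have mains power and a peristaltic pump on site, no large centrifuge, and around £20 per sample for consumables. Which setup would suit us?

I'd keep your pump and discs and filter only 200 to 250 ml, which should be ample for digital PCR. With DNA eluted in 100 µl and 5 µl per reaction, even 100 target copies per ml gives about 1,250 per reaction before losses.

If the 20 L is meant to average out patchiness, mix it well and subsample in duplicate onto 0.2 µm PES. Record the volumes and freeze the filters promptly. Skip prefiltration, because many nitrifiers sit on the particles it removes. Bead beat with an inhibitor removal kit such as DNeasy PowerWater, allowing roughly £10 to £15 per extraction before PCR costs, and pool the duplicates if needed to stay in budget.

There are two good alternatives:

- Sterivex 0.22 µm cartridges, at roughly £10 each, are easier to keep clean on site and may take somewhat more water.
- Disposable hollow fibre dialysers, such as the Rexeed 25S, suit very rare targets that need all 20 L. Run them dead-end, backflush with 500 ml of buffer containing 0.01% Tween 80, and extract a measured aliquot. They will use most or all of your budget.

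For absolute abundances, spike each filter with a known number of foreign cells to estimate extraction recovery, and include a field blank. In week one, run extracts neat and diluted tenfold to check for inhibition.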